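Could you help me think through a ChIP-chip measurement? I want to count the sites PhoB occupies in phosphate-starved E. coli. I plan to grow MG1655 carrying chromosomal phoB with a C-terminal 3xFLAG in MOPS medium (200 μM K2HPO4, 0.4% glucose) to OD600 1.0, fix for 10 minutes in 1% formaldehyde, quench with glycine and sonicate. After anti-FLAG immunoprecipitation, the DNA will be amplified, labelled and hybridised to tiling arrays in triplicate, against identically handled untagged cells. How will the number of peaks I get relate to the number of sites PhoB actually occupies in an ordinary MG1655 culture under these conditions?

If the count proved wrong despite clean controls, the first suspect would be the tagged strain. Untagged cells reveal antibody background, but cannot show whether tagged PhoB behaves normally. The tag adjoins the DNA-binding domain, and the insertion lies just upstream of phoR, so it could weaken binding or alter signalling. Small C-terminal tags are commonly tolerated by this family of regulators, however. With phoR expression preserved, a modest loss of weak sites is more likely than wholesale change.

A second possibility is that both cultures were harvested before starvation. Yet 200 μM phosphate supplies about 6 mg of phosphorus per litre, enough for roughly 0.2 g of phosphate-replete dry cells, or an OD600 near 0.5. Glucose is in excess, and cells continue growing for a while on internal phosphorus. By OD600 1.0, external phosphate should be exhausted and PhoB activated.

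Finally, peaks do not correspond exactly to sites. Fragments several hundred bases long merge neighbouring Pho boxes, and briefly occupied sites can fall below threshold. Highly transcribed regions can add false peaks, although the untagged comparison removes much of that background. These effects mainly concern the weakest signals and closely spaced sites.

The peak count should therefore reasonably approximate the number of regions appreciably occupied in ordinary MG1655, probably some tens, while somewhat undercounting individual sites. Strong peaks at pstS, phoA and phoB, together with similar alkaline phosphatase induction in tagged and untagged cells at harvest, would support that reading.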